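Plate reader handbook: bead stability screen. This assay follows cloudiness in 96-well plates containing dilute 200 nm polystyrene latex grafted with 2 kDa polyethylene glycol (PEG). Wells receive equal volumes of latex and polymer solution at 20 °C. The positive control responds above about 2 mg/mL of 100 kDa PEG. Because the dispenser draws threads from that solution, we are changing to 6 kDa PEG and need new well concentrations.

1. Multiply the old onset by 40–50, giving 80–100 mg/mL. Coil-size scaling predicts far less and would probably leave every well dispersed, possibly because short chains penetrate the grafted layer.
2. Load 300 mg/mL stock, because mixing halves it.
3. Dispense final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. The multiplier rests on thin evidence, so refine around the first positive well or extend upward.
4. Inspect the well bottoms too, because short chains cause rapid settling that can distort optical readings.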